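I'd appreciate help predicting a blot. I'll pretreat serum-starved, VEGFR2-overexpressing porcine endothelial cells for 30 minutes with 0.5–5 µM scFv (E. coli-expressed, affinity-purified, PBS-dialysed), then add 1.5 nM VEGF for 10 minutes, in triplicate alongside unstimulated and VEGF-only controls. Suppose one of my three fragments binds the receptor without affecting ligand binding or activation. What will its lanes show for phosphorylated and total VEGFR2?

I start from what the fragment does: it occupies a site on VEGFR2 but leaves VEGF binding and activation intact. Even if 0.5 to 5 µM saturates that site, 1.5 nM VEGF should still dimerise the receptor and drive strong autophosphorylation within 10 minutes.

I wonder whether the preparation could injure the cells and mimic inhibition. For an scFv of roughly 27 kDa, 5 µM is about 0.14 mg/mL, a modest protein concentration, and dialysis should have removed small elution chemicals. Endotoxin from E. coli could remain, but it would have to disable or detach a substantial share of the cells within 40 minutes. Endotoxin injury generally takes hours, and its response is weak without serum, so I don't expect it to alter this blot.

I also consider whether binding could remove receptor. Internalised receptor still appears in a whole-cell lysate, so the total band would fall only with substantial degradation. That is unlikely over this short exposure to a functionally neutral fragment.

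I therefore expect that fragment's lanes to look like the VEGF-only control at every concentration. Phosphorylated VEGFR2 will be strong, well above the faint unstimulated signal, with no dose-dependent decline. Total VEGFR2 will be roughly equal across lanes, probably as the usual mature and immature bands at around 230 and 200 kDa. The phosphorylated-to-total ratio should be about 100% of VEGF alone, so this blot will not distinguish the neutral binder from a fragment that doesn't bind.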